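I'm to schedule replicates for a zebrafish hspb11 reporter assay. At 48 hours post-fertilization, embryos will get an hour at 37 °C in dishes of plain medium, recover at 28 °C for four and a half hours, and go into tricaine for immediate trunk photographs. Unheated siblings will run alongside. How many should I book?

Every animal gets a drug for the sake of measurement, and such additions can shift the biology. RNA-binding beacons, for example, can inflate the transcript counts they report, probably by slowing decay. This reporter seems to depend on heat-provoked muscle activity, so tricaine during warming erases induction, and no amount of replication would rescue it.

But that requires anesthesia while the stimulus acts. Mine will move freely through heating and recovery, and the fluorescent protein will already be made when they go under. The standard schedule stands. I'll book 25 heated and 25 unheated embryos from each of three clutches, stagger them so that imaging falls 4–5 hours after heating, and calculate fold induction per clutch.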